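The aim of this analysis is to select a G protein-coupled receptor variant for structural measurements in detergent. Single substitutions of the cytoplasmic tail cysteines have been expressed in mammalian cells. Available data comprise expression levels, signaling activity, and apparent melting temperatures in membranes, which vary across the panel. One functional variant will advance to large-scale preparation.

Selection will rest on the stability of every functional variant after purification into the final detergent. Membrane values will not be used to form a shortlist, because they can conceal the cost of losing palmitate and penalize substitutions that are well tolerated in micelles. The frequency of such reversals is unknown, so both rankings will be reported.

Small preparations, including wild type, will share the same ligand and cholesteryl hemisuccinate concentrations. They will be heated at a temperature that measurably inactivates wild type, starting at 40–42 °C, and sampled onto ice. Variants will be ordered by activity at each time divided by initial activity, with background removed from both.

Palmitoylation will not be inferred from sequence position or reduced stability. Wild type and variants will be digested without reduction or alkylation, and tandem mass spectra will be searched for cysteines carrying an additional 238.23 Da. Undetected acylation will remain unresolved.

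The selected construct should preserve mapped acylation and N-terminal glycosylation, and must stay active for the duration and at the temperature of the structural measurements.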